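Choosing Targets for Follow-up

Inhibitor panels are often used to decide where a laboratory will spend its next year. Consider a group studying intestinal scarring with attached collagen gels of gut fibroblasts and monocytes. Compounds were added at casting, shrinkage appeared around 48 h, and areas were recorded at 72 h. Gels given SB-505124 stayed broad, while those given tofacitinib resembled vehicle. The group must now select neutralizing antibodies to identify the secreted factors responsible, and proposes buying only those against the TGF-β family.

The purchase should wait, because these data do not exclude JAK-activating cytokines. An inhibitor's effect can depend on when it is added. TGF-β receptor blockade can work at casting and fail a day later, whereas tofacitinib can fail at casting and largely prevent contraction a day later. A panel dosed only at the start may therefore discard a required pathway.

Repeat the test with vehicle, 0 h and 24 h arms for each compound, using 1 µM tofacitinib and 5 µM SB-505124 in triplicate for each donor. Keep the delayed gels drug-free until dosing, and add drug to their existing medium to retain secreted factors. Verify that vehicle gels have not yet begun shrinking. At 72 h, calculate percent contraction as 100 × (uncontracted area − final area) / uncontracted area, and compare paired donor means.

If delayed tofacitinib inhibits, JAK-activating cytokines belong on the antibody order. If it does not, confirm phospho-STAT3 suppression before lowering their priority. Support for the 24 h timing is limited, so neighboring times are also worth testing.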